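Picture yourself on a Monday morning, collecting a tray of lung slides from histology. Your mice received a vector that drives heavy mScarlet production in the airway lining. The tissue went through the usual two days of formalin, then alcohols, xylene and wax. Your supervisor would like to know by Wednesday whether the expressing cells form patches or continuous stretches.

Look at the protein's own light first. With that much mScarlet, what survives processing may answer you before lunch. Going straight to antibodies costs two days, and hot retrieval may extinguish it.

Melt the wax at sixty degrees Celsius. Run five three-minute baths: xylene, xylene, 95 percent ethanol, 75 percent ethanol and water. Add aqueous antifade with DAPI, then compare against reporter-free lung under identical widefield settings.

This works in some labs and disappoints in others, however strong the expression. Keep the next section, and immunostain it to confirm your pattern or investigate a dim slide.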